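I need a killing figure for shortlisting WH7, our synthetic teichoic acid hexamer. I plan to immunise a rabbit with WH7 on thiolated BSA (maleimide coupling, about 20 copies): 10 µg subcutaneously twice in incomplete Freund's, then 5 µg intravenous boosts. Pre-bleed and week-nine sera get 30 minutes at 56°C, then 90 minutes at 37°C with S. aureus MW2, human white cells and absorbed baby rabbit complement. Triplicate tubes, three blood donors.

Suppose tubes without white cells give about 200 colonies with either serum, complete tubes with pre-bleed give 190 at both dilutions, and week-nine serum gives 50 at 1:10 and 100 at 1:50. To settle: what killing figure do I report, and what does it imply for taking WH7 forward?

A missing colony could mean a dead bacterium or several live ones plated together. Antibody can clump staphylococci, but your cell-free tubes give 200 colonies with either serum, which argues against both agglutination and direct serum killing. Live cocci could also remain in white cells, so lyse and mix the whole tube before plating. After 90 minutes, some survival inside cells is plausible, but it is unlikely to explain a fourfold drop.

Could antibodies raised by the carrier, linker or adjuvant be responsible? They would have to coat MW2 well enough to account for most of the loss. The bacterium makes neither BSA nor the maleimide linker, and incomplete Freund's contains no mycobacteria to raise cross-reactive cell wall antibodies. Teichoic acid is much the likelier target, and the pre-bleed shows little existing opsonic activity.

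Report 75% opsonophagocytic killing at 1:10 and 50% at 1:50, relative to tubes without white cells, alongside 5% for pre-bleed. Using pre-bleed as the baseline gives nearly the same figures, 74% and 47%. This supports shortlisting WH7, since its conjugate raised opsonic antibodies against MW2 in this rabbit. Inhibition with free WH7 and protection testing are sensible next steps.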